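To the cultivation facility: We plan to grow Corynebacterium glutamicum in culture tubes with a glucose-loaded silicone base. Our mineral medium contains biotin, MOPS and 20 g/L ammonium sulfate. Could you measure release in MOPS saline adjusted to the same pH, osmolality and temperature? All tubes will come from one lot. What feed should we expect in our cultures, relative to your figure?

Reply: Variation between lots would be most people's concern, but your single lot removes it. I am more interested in the change of liquid between measurement and use. A release rate belongs to the material and its surroundings together, so leaving out an ingredient can shift it even when the driving force is unchanged.

Our saline would lack your roughly 300 mM ammonium, and I suspect our figure would be too high, making your cells look wasteful. Standard silicone release plates deliver about half as much measurable glucose with 20 to 105 mM ammonium, possibly through a reaction with ammonia in the matrix.

Half is only a guess for your tubes, since your concentration is beyond that range and one high-release silicone barely responds at all. Please send sterile complete medium instead. We will assay three cell-free tubes per time point throughout your planned run, correct for evaporation by weighing, and give you both the slope and the initial burst.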